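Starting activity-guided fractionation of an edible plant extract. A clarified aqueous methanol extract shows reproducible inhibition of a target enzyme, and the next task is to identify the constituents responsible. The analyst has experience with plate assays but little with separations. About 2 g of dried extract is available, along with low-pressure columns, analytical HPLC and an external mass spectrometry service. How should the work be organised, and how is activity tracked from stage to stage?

Work in rounds of splitting the extract, assaying every fraction and pursuing the active ones. First reserve 100 mg as a reference and measure its IC50. Retest with 0.01% Triton X-100 and after passage through polyamide, since aggregates and tannins commonly cause nonspecific inhibition, although polyamide also retains some flavonoids.

Trial the separation on 50 mg, then load about 1 g onto 30 to 50 g of C18. Elute with three column volumes each of 10, 30, 50, 70 and 100% methanol. Dry below 40 °C, weigh and assay. Separate the best fraction on Sephadex LH-20 in methanol, or, if it is already simple, collect analytical HPLC runs into a plate every 30 seconds, dry and assay. Send active wells and inactive neighbours for high-resolution LC-MS/MS, then confirm identity and potency with purchased standards. New compounds will need NMR.

At each stage, record mass, IC50 and total activity (mass divided by IC50). Falling IC50 shows enrichment, while total activity shows recovery. Include the parent fraction, a known inhibitor and enzyme-free colour blanks on each plate, with DMSO constant at 1% or less.

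If activity disappears, recombine the fractions in their original proportions. Restored activity suggests constituents acting together, while continued loss suggests degradation or retention on the column. If it stays unexplained, check the reference extract by SDS-PAGE, since stable proteins, such as apple's thaumatin-like protein, can survive aqueous methanol and may inhibit enzymes. If you see a band, separate it by gel filtration in buffer and assay both the protein and small-molecule pools.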